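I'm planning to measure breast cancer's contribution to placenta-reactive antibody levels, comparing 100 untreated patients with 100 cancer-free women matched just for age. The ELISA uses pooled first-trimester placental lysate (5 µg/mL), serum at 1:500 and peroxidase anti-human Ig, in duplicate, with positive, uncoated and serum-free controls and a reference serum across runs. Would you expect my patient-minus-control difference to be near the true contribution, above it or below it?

What differs between these women besides cancer? Reproductive history is my first thought, because pregnancy, including one ending in miscarriage or abortion, exposes a woman to placental and paternal antigens. Age matching doesn't equalise that. Since childbearing modestly lowers lifetime breast cancer risk, I'd expect patients to have had slightly fewer pregnancies, which would tend to pull the difference down.

The size of that bias, though, is the imbalance between groups multiplied by pregnancy's lasting effect on this signal. Roughly, I'd expect the proportions ever pregnant to differ by five percentage points or so. Even if past pregnancy raised the signal as much as cancer does, that would cost only about five percent of the cancer effect. Most of these pregnancies will also be decades old, and while some anti-HLA antibodies persist, their targets are a tiny fraction of a crude lysate probed with serum at 1:500. I'd need a much larger imbalance, such as controls recruited from a maternity service, or a very small cancer effect for this to dominate.

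I also wonder about the coating, since placental lysate contains human immunoglobulin that the conjugate will detect directly. Both groups get the same pooled lysate, so this adds a common background that cancels on subtraction, provided readings stay in the linear range. The coated, serum-free wells will show its size, and the uncoated wells will reveal differences in nonspecific serum binding. The patients are untreated, so therapy hasn't altered their immunoglobulin levels.

I'd expect the patient-minus-control difference to be near the true contribution, with any reproductive bias probably small and slightly downward. I'd record pregnancy number and recency for an adjusted check, but the age-matched comparison is reasonable as planned.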